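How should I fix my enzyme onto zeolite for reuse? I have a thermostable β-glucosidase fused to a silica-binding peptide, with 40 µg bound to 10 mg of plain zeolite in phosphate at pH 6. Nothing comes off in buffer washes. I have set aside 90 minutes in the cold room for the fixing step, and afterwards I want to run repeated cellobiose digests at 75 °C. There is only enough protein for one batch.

Most people would try 0.5% glutaraldehyde to spare activity, but such a brief, cold treatment can leave roughly half the enzyme removable. The peptide binds reversibly and zeolite lacks amines, so the proteins must be linked to each other.

Use 10%. Resuspend your pellet in 80 µL of 25% stock plus 120 µL of buffer, rotate for 90 minutes at 4 °C, and wash three times. This dose is not a proven optimum, and clean buffer washes cannot confirm crosslinking. Challenge an aliquot with 1 M betaine, pH 6, and check that the eluate is inactive.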